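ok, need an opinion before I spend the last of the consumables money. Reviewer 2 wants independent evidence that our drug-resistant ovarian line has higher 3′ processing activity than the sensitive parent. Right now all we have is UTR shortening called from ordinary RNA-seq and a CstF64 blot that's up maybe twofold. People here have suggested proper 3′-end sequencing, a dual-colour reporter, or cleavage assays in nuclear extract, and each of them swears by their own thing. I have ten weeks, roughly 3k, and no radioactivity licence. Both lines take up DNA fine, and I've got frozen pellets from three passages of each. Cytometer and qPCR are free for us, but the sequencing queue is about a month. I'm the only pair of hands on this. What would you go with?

I'd go with the dual-colour reporter, integrated with piggyBac and backed by qPCR on your frozen pellets. It tests processing on an identical substrate in both lines, and your readouts are free. Sequencing would mostly confirm the shortening, which could also reflect RNA stability, and extract assays are hard to establish alone in ten weeks.

Integrate even though both lines transfect well. A transient reporter can rank sites correctly yet mask a real difference between lines, possibly because processing depends on chromatin context.

Use one doxycycline-inducible promoter driving RFP, the test poly(A) site, IRES-GFP and a strong terminal site, in a piggyBac vector with rtTA and a selection marker. Compare a weak site, a proximal site from one of your shortened genes, a strong site and no insert. Higher activity should lower GFP/RFP, most clearly at the weak site. Normalise to the no-insert construct within each line, since IRES activity can differ.

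Allow three weeks for cloning and three to co-transfect with transposase and select three independent pools per construct in each line, keeping the rest for readout and repeats. Read about 48 hours after induction, otherwise drug-free and at matched density because proliferation affects site choice, and gate on the same RFP range. Confirm by qPCR of read-through versus total reporter RNA, with DNase and no-RT controls.

While cloning, run antibiotic kill curves on both lines and measure distal versus common-region amplicons for five or six shortened genes across your three passages. This should all fit within your budget.

If the reviewer explicitly demands biochemical evidence, use fresh extracts with a fluorescent substrate instead. If the integrated reporter is flat at week eight, report altered site usage and soften the activity claim.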